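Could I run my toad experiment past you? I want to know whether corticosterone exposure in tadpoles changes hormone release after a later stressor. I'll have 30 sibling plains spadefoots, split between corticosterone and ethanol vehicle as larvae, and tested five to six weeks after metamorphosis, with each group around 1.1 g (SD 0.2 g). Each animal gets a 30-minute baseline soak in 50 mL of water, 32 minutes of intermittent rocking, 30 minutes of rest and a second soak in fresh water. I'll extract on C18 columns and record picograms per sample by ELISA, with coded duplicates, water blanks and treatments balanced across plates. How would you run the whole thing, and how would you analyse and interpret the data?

Each toad supplies its own baseline, so the question is whether the change between soaks depends on larval treatment. My first thought is whether picograms per sample need correcting for size, since bigger animals can release more hormone and larval corticosterone can stunt growth. But both groups average 1.1 g with the same spread, and each animal keeps its size across two soaks of equal volume and duration. Size won't create a group difference here, so your units are fine.

I'd randomise 15 tadpoles to each treatment, match the ethanol, and rear them individually so that each is a replicate. Test within a fixed daily window, alternating groups and keeping temperature, feeding and handling consistent. Use clean vessels, freeze the water promptly and extract everything identically. Check spike recovery and dilution parallelism on pooled extract, and put both samples from each toad on the same plate.

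For analysis, average the duplicates, check that samples sit above the blanks and within the standard curve, and log-transform the amounts. Fit a mixed model with treatment, soak and their interaction, plus plate, and a random intercept for animal. Plot every toad's pair of values, and report each group's fold change and the ratio between them with confidence intervals. With 15 per group, you'd have good power for a difference of roughly one standard deviation in the response.

A rise in the vehicle group would show that the procedure elicits a response, and the first soak tells you whether baseline release differs. The interaction answers your main question: a smaller rise in exposed toads means blunted release, a larger rise means enhanced release, and a narrow interval around no difference means little lasting effect in this family. I'd run it as planned, with that interaction as the primary result.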